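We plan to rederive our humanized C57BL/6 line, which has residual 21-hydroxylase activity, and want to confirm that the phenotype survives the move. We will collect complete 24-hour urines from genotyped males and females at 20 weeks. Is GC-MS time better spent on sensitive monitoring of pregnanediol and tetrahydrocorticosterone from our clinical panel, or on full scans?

Urine dilution is the usual worry, but complete collections let you compare daily output. I would question the use of human analytes for another animal. Excreted markers reflect the clearance enzymes of the species, so a borrowed shortlist may omit the compound that changes most clearly.

Your mice accumulate progesterone and hydroxylate it well beyond pregnanediol. Pregnanediol isn't proven useless, but a weak difference could persuade you that the phenotype had faded. Separately, tetrahydrocorticosterone happens to be undetectable in males of either genotype, so it supports the comparison only in females.

Choose full scans, and look for the demonstrated marker in both sexes: tetrahydroprogesterone bearing three extra hydroxyls, probably at 6, 11 and 16. Compare mutants with wildtypes of the same sex, including unidentified peaks. For the methyloxime-trimethylsilyl derivative, calculation suggests m/z 683, 652 and 562. Confirm these experimentally, and inspect the entire spectrum and retention index, because tetrahydrocortisol is an isomer. Without an authentic standard, report a tentative structure and semiquantitative amounts.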